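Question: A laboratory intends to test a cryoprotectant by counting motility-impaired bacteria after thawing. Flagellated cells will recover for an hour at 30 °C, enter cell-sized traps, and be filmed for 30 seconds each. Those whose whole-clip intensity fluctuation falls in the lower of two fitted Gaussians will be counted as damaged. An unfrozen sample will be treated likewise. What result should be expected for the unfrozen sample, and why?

Model answer: The assay treats low activity during one interval as evidence of a lasting defect. When healthy individuals have inactive periods of their own, such a test also counts whichever of them are inactive at the time.

Motile bacteria under tight confinement switch between high and low motion. Some sound swimmers will spend most of their 30 seconds in the low state, so expect apparent damage even without freezing. The thawed sample's slow count will be inflated too. Subtracting the control is not a dependable correction, since the two samples need not switch alike.

The laboratory should distinguish cells that stay slow from time spent slow. It should record for longer, calculate fluctuation amplitude in sliding 5-second windows relative to an empty trap, and place a threshold between the two modes, if present. Cells below it in more than about 90% of windows are provisionally persistently slow, with that cutoff varied to test its influence. This fraction should be compared between samples at equal observation times, with switching cells counted as capable of fast swimming.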